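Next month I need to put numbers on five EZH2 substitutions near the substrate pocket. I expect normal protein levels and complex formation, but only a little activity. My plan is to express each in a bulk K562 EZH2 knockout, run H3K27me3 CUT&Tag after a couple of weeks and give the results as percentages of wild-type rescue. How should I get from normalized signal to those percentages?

With variants this weak, my zero matters most. I would normally subtract empty vector, but in bulk K562 at day 14 it keeps more H3K27me3 than catalytically dead Y731F rescue. Subtracting it could erase the little activity I am looking for. I therefore need to clone Y731F and run both baselines beside the variants, with expression matched. If the baselines agree, I can use either. If empty vector is higher, I will calculate 100 × (variant − Y731F)/(wild type − Y731F) and report empty vector beside the scores.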